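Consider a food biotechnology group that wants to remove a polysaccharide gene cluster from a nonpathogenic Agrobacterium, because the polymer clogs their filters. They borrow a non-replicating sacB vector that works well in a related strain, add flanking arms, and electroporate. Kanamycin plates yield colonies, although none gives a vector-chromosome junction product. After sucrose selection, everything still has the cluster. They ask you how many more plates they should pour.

Notice the missing junction product. Nothing has detectably integrated, and neither extra plates nor harsher counterselection can supply that first crossover. Give recombination more generations by using a donor that replicates. Between the arms, put an FRT-flanked cassette with spectinomycin resistance and GFP. On the backbone, put sacB and a red chromoprotein. Grow transformants overnight without antibiotics, plate on spectinomycin plus sucrose, and pick green colonies lacking red. Experience across strains is limited, so prove replacement by PCR from outside both arms before you excise the cassette with Flp.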